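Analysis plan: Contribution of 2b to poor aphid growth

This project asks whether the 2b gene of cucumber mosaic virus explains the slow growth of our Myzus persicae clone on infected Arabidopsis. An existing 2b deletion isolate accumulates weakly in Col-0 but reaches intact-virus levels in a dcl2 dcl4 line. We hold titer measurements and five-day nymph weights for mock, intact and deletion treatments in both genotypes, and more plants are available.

Attribution will rest on mechanism, because the dcl mutations could change the cause of stunting without changing its size. For all six treatments, we will record 12-hour electrical penetration graphs from about 15 adults and remeasure nymph growth after transfer to healthy Col-0. Against same-genotype mocks, lowered ingestion plus recovery will count as deterrence, sustained ingestion without recovery as toxicity, and anything else as undetermined. Intact virus in Col-0 sets the reference. A match by the titer-restored deletion makes 2b dispensable as the trigger. A different mechanism confined to intact virus in dcl2 dcl4 indicates latent 2b activity.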